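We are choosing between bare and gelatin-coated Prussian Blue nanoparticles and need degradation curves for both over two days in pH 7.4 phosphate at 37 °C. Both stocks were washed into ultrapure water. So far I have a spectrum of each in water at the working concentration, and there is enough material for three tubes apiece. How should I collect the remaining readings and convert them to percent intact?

Your readings will be shaped by two processes. Within seconds of entering pH 7.4 buffer, the particles reach a new acid-base equilibrium that moves their band to shorter wavelengths and lowers it, typically by around a fifth. Acid reverses this. Actual decomposition then removes absorbance over hours. Dividing by your water spectra would combine the two, making undamaged particles look only about 80% intact.

The essential measurement is therefore each tube's absorbance in phosphate immediately after mixing.

1. Warm the phosphate to 37 °C and blank with a particle-free portion.
2. Add stock to one tube of warm buffer, mix, and read within a minute. That is this tube's 100% value. Stagger the other five so each is read equally promptly.
3. Use one wavelength throughout, preferably the peak in buffer, usually near 685–690 nm.
4. Take several more readings in the first few minutes. If they fall quickly, which is likelier for the bare particles, extrapolate back to the mixing time for your reference.
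5. Continue over two days, calculating percent remaining as 100 × A(buffer, time t) / A(buffer, time zero) from blank-corrected values.
6. Check that the pH stays constant, since drift alone changes absorbance. Any additional buffer or pH needs its own reference.
7. Run water dilutions only as separate stability controls.

To test reversibility, return a freshly mixed aliquot to the stock's pH and correct for the added volume. Recovery of the water spectrum supports a reversible shift, while a shortfall suggests real loss. Watch for cloudiness near pH 5, where protein-coated particles can aggregate and scatter light.

The expected size of the drop rests on limited evidence, so measure it for each preparation instead of applying a fixed correction. Report absorbance as a proxy for intact material, remembering that it says nothing here about damage before mixing.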